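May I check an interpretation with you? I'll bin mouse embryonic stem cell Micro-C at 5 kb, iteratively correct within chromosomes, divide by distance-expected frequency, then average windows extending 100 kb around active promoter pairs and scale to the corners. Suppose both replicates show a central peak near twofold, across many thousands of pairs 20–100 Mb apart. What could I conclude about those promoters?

You could conclude that active promoters on the same chromosome preferentially contact one another across 20–100 Mb, on average about twice as often as their flanking regions do.

Could the processing have made that peak? The expected frequencies are tiny out there, but a 100 kb offset changes a 20 Mb separation by only half a percent. The centre and corners are therefore divided by practically the same number, which cancels when you scale. Sparse counts make individual windows noisy, but thousands of pairs and agreeing replicates take care of that. Balancing applies one factor per bin, so an error at promoters would run along whole rows and columns. Making a twofold centre that way would take a conspicuous cross of about 1.4-fold stripes, and promoter rows inflated throughout are just what iterative correction evens out.

So I would take the peak as real, focal association. Twice a very low contact frequency is still low, so describe it as a shared tendency, with any given pair touching in few cells at once.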